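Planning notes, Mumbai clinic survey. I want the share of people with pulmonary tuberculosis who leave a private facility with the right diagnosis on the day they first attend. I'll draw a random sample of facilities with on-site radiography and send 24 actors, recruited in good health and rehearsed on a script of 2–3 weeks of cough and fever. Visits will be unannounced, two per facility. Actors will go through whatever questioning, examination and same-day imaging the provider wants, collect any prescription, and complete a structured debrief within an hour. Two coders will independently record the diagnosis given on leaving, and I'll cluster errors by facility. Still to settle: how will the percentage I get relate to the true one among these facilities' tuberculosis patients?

I need to follow an actor through the visit and ask what each step does to a healthy person that it wouldn't do to someone with tuberculosis. Questioning comes first. Could a thorough provider talk their way to the conclusion that the actor is well? With a rehearsed script, more questions should mostly draw out more reasons to suspect tuberculosis, so I expect little distortion there. Examination will find no fever or wasting, which may reassure some providers, although real patients can also be afebrile with a clear-sounding chest.

Then comes the radiograph, which I can't script. It is meant to be just another part of the consultation, but it supplies real evidence about the actor's lungs. Most people with symptomatic pulmonary tuberculosis have an abnormal film, whereas nearly all my actors will have a normal one. A good provider will suspect tuberculosis, order the film, see clear lungs and reasonably diagnose bronchitis or a viral infection. My coders will count that as a miss, although the same provider might well have diagnosed a real patient from an infiltrate or cavity.

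This could only be minor if few providers used same-day films. I have selected facilities with on-site radiography, allowed imaging and recorded the diagnosis afterwards, so it affects the main route to a same-day diagnosis. Someone who guesses tuberculosis without imaging could even outscore someone who investigates properly.

My percentage will therefore probably fall well below the true one, and these visits can't supply a correction factor. I should use actors to measure decisions made before results return, such as suspecting tuberculosis, ordering a film or sputum test, or referring, which also avoids irradiating healthy people. A separate case carrying an abnormal film could test interpretation. For the actual share correctly diagnosed on the first day, I need first-visit records of real patients with subsequently confirmed tuberculosis, including those diagnosed elsewhere.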